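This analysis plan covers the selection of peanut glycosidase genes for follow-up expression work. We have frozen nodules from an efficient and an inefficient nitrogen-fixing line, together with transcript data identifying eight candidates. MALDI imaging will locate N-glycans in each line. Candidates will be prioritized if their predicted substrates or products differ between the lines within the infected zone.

The natural first attempt would be to image cryosections of the stored nodules. We will avoid this because unfixed sections may yield no glycans regardless of genotype, leaving no basis for choosing genes. Protein loss and poor enzyme access are the suspected causes.

Intact nodules will instead spend 24 hours in 10% formalin before paraffin embedding. Both lines will share each slide as 7 µm sections. Following dewaxing, rehydration and 30 minutes of steam retrieval in citraconic buffer near pH 3, slides will be desiccated without water exchange to preserve the low pH needed by PNGase H+. Humid digestion will last two hours at 37°C, followed by CHCA coating and positive-mode imaging.

Sodium adducts will be assigned within 3 ppm, excluding off-tissue ions, hexose oligomers and sialylated matches. Infected-zone profiles will be compared with plants as replicates.

Because supporting evidence is narrow and inconsistent between laboratories, ranking will proceed only after a pilot shows xylosylated and core-fucosylated glycans with signal-free cracks. Near-zero counts will prompt a review of fixation, retrieval and acidity before any biological interpretation.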